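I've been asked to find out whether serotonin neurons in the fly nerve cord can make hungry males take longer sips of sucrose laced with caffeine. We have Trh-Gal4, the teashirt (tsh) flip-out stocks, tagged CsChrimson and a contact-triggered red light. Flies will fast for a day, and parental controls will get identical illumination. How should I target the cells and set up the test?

The obvious worry is that the flash itself changes feeding, but the illuminated controls cover that.

What bothers me more is that these stocks would have me define a place by a marker. Anything else bearing the marker comes along, and its contribution gets booked to the target. Calcein does this in zebrafish: meant to report jaw bone, it also stains dead skin caps, whose shedding looks like mineral loss.

My skin caps would be brain neurons that pass the tsh rule, and I could end up crediting the cord with their work. The flip-out is known to leave a few in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters. The SEL ones sit where sugar-responsive cells sit, though I can't say what they would do with caffeine present.

Even on plain sucrose, then, longer sips in starved flies belong to cord, SEL and PLP together. I'll start with the flip-out, co-stain several test males for serotonin and the effector, and count both clusters. I'll report any effect under all the labelled groups, and narrow it to the cord only if it survives verified removal of brain expression.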